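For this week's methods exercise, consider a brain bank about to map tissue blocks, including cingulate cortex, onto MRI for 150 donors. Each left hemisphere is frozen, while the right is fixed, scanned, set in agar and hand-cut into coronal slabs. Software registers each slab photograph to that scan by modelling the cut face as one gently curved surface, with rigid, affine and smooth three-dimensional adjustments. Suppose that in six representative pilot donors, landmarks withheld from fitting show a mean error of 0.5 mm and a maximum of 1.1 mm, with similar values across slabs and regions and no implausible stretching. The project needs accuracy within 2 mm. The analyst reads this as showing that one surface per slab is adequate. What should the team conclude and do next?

A single gently curved surface describes a cut face well when the knife travels smoothly and the tissue stays together between scanning and photography. The question is whether these slabs behave that way.

The strongest reason for doubt is anatomical. In some coronal slabs, the temporal lobe is separate from the tissue above it, and loose pieces can shift or tilt independently, which one smooth surface cannot capture. Here, though, the hemisphere is set in agar before cutting, which helps hold the pieces in place. Important movement should also have produced large errors in particular slabs or regions, or forced the software to stretch tissue implausibly. The pilot shows neither. The same evidence argues against sizeable steps left by hand cutting.

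The cingulate deserves a thought because it lies on the medial face, where separating and fixing a hemisphere can distort it. However, the scan is taken after both steps, so that distortion is shared by the scan and the slabs. Freezing cannot contribute either, because the frozen hemisphere is not the one being registered.

Could flexible software merely be making a wrong match look convincing? That would be a real concern if accuracy had been measured at the points used for fitting, but these landmarks were withheld. A good average could also conceal a bad region, yet the errors are similar throughout, and even the worst, at 1.1 mm, is little more than half the allowance.

Finally, six donors cannot exclude an occasional awkward specimen among 150. They were representative, however, and a routine weakness of the surface model had many slabs in which to reveal itself. Nothing in the results suggests that fitting several surfaces would buy accuracy the project needs.

I am therefore fairly confident that the analyst is right. One surface per slab is adequate for this preparation and the 2 mm requirement, and the team should proceed to map the 150 donors with the method as piloted.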